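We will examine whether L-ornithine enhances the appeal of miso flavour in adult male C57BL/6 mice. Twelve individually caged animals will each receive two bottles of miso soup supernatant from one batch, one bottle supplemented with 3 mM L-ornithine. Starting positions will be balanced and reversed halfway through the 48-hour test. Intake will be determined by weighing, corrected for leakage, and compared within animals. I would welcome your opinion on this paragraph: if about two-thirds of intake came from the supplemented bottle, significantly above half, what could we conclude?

You could conclude that adding 3 mM L-ornithine makes this miso soup more appealing to adult male C57BL/6 mice, as measured by voluntary intake. They would be drinking about twice as much supplemented as plain soup.

The design supports that reading. Both bottles come from one batch, each mouse is its own control, balancing and reversing positions deals with side preference, and leakage is accounted for. Individual housing gives you twelve independent preference scores to test against 50%.

I did wonder whether mice might simply like the taste of ornithine. However, their choice is between two complete soups, and whether ornithine contributes a pleasant note of its own or strengthens tastes already present, the supplemented soup is still the preferred one. The distinction would matter if you claimed that ornithine amplifies umami or is tasteless alone, and that would require further comparisons, starting with ornithine in water against water. Your question about the soup's appeal can be answered without them.

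I would run the experiment as written and report each animal's preference ratio, the mean with its confidence interval, and total intake. Suitable wording would be: "In a 48-hour two-bottle test, male C57BL/6 mice preferred miso soup supernatant containing 3 mM added L-ornithine to the same supernatant without it, taking about two-thirds of their intake from the supplemented bottle."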